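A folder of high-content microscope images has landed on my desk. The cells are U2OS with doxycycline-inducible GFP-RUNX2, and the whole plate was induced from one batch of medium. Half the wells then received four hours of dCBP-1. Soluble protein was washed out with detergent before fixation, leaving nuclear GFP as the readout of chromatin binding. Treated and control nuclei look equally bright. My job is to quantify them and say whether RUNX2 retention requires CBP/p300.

Every well was extracted, so nothing on this plate tells me how much RUNX2 the nuclei held beforehand. That matters for an inducible construct, whose expression can climb within hours of CBP/p300 removal. Retained fluorescence is the nuclear pool multiplied by the fraction that stays put. If the pool grew by a quarter while that fraction fell by a fifth, I would see identical images. Calibration beads wouldn't reveal it, just as a spike-in wouldn't in ChIP.

I don't know that U2OS behaves this way, since the evidence comes from a single cell line. I'll therefore fix companion wells without extraction, on the same schedule, and measure total nuclear GFP, backed by a quantitative blot. If the arms differ, I'll run a doxycycline dilution series across the degrader wells and take the concentration that reproduces the control level. A simple retained-to-total ratio won't settle things, because binding needn't scale linearly.

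Then I'll redo the extraction at the matched doses, verifying abundance and CBP/p300 loss in parallel. For now, my summary can only say that retained signal was similar at equal doxycycline.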